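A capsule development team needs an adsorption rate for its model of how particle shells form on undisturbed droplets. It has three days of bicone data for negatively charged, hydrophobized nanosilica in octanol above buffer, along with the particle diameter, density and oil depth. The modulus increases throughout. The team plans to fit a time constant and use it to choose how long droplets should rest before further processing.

Before fitting, measure the suspended mass concentration lost, Δc, over three days from dry, partly wet, saturated and dry-over-buffer dispersions, duplicating the cell's material and depth. Indirect evidence suggests that water aggregates these particles, so presaturation may hasten settling.

Oil of depth H deposits mass ΔcH per unit area, even on a repelling interface. A monolayer of particles with density ρ and diameter d holds about 0.6ρd. The deposit is therefore N ≈ ΔcH/(0.6ρd) monolayers.

As N grows, the fit increasingly describes sedimentation. Fit only data preceding appreciable deposition, and only if pendant drop tension against a clean blank independently supports adsorption.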